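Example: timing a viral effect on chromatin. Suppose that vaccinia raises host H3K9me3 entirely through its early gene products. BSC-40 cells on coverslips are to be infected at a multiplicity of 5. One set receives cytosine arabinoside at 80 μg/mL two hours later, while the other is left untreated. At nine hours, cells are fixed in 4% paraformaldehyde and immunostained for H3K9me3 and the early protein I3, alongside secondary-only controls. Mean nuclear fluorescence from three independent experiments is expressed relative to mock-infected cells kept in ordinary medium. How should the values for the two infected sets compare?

If this comparison misled you despite good I3 staining and clean secondary-only controls, the likeliest blind spot would be the drug's effect on the host, because your mock cells never see it. At roughly 330 μM, cytosine arabinoside will stall cellular replication forks, and replication stress can change histone methylation. To mimic or cancel the viral effect, though, it would have to shift average nuclear H3K9me3 substantially within seven hours. It acts mainly on the S-phase fraction, local changes at forks are diluted across the nucleus, and bulk H3K9me3 turns over slowly. Extensive cell death also generally takes longer. I would expect a small contribution, and a drug-treated mock coverslip would measure it cheaply.

The other possibility is that the drug changes the supply of early proteins. Early transcription takes place in incoming cores using packaged enzymes, needs no DNA replication and is well under way by two hours. At a multiplicity of 5, about 99% of cells should be infected. The drug blocks genome replication and the intermediate and late expression that depends on it, while early expression continues and can be prolonged. That could raise the treated value somewhat, but it would not remove the stimulus. Even if a little replication began before addition, it would not matter for an effect driven entirely by early products.

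You should therefore see both infected sets above mock by broadly similar amounts, with the treated set perhaps slightly higher. I3 should be present in both, although developed cytoplasmic factories will be largely absent with the drug. Keep those factories out of the nuclear masks in the untreated set. Persistence of the H3K9me3 increase under cytosine arabinoside is the expected result, and would support the conclusion that viral DNA replication and later gene expression are unnecessary.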